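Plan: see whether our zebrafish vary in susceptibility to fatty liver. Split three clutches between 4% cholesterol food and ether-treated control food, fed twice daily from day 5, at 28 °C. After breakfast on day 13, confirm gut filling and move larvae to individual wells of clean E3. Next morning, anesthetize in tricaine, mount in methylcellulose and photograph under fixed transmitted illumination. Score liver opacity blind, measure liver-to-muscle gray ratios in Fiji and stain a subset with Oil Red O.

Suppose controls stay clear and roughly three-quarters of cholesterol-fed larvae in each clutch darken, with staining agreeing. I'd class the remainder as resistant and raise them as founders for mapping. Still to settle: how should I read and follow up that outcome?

A clear quarter in every clutch tempts me to think of a recessive allele, but that would require all three parental pairs to be carriers. A threshold cutting through a continuous response could give the same fraction, so I need to consider what else separates these larvae.

Failure to eat is less likely given the gut check, although one breakfast doesn't establish cumulative intake. Ether treatment is matched, and fixed illumination with agreeing Oil Red O makes a purely optical artifact unlikely. I would believe that the dark livers contain more neutral lipid when photographed.

However, that photograph comes after roughly a day without food. Moving larvae into clean E3 is a substantial metabolic intervention at this age. Fasting mobilizes lipid from elsewhere in the body and can load the liver with triglyceride, so cholesterol feeding might prime the liver while food withdrawal triggers the darkening. A clear larva could simply be later in that response, perhaps because its last meal was larger. Conversely, it might have had a fatty liver and cleared it overnight.

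The controls cannot distinguish these histories. Clear control livers show only that fasting is insufficient on ordinary food, and staining samples the same single moment. No cholesterol-fed larva is scored while still feeding. I therefore see a substantial risk of selecting founders for the timing of their fasting response, although I am unsure which direction dominates.

I would read the outcome as variation in liver fat after cholesterol feeding plus fasting, and withhold the resistant label. My one change would be a time course before choosing founders: image individually tracked larvae from both diets on day 13, then at roughly 12, 24 and 48 hours, with half fasted and half kept feeding. If clear larvae darken later or were dark earlier, resistance is doubtful. Those that stay clear throughout, while identically treated siblings darken, are the candidates I would raise.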